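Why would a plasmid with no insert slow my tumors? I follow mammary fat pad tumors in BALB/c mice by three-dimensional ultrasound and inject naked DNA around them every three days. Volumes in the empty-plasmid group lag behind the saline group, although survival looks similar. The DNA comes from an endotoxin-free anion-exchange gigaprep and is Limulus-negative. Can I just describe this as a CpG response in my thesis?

Curves like these can arise when bacterial material elutes with the plasmid and stimulates local immunity at every injection. The Limulus test detects only some such material, and a modest growth delay need not change survival. You can't assign this to CpG until you have cleaned the DNA further.

Split one batch and extract half with Triton X-114, using endotoxin-free solutions. Start at 0.8 mg/ml DNA in TE with 0.3 M sodium acetate, pH 5.2. Mix in 0.03 volumes of TE-equilibrated detergent, then give it 15 minutes on ice, ten at 37°C, and two at 400 × g at room temperature. Take the aqueous top layer through two more rounds. Finish with 0.7 volumes of isopropanol and a cold 70% ethanol wash, and redissolve in TE.

Scan mice given saline or either half, with equal doses and supercoiled fractions. Both halves share a sequence, so lost activity points to a contaminant, while persistent activity justifies studying DNA sensing. Do run this check, as the supporting evidence is slim. Extract your therapeutic plasmid identically.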